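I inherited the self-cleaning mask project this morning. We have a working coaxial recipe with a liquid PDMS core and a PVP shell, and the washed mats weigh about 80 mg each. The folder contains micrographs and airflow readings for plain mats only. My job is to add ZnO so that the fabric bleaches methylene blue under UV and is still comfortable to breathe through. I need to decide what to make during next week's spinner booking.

The decision that matters most is when the ZnO meets the silicone. Mixing it into the PVP would save a step, but I could end up with a practically airtight sheet after curing and washing. Early micrographs would not warn me, since the shell props up the fiber shape. Nor can I count on a small dose being safe, as a sealed sheet may retain only around 1 wt%. Disturbed curing and mixing between the layers are possible explanations, neither established. I will finish the fiber network first.

1. I will spin with clean PVP solution onto mesh at 100 °C, making several extra controls because even plain mats vary widely in airflow.
2. I will cure everything at 100 °C for 24 hours.
3. I will strip the shell with three ethanol rinses and find each mat's dry mass, subtracting the mesh.
4. I will immerse the supported mats in 0.2 mg/mL ZnO in isopropanol, supplying 5%, 10% or 14% of their mass. For 80 mg, that means 4, 8 or 11.2 mg. Dividing by concentration gives 20, 40 or 56 mL. I should expect clumps if I supply much over a fifth of the mat's mass.
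5. I will graft for two hours under 365 nm light at 5 mW/cm², then rinse and dry.

Before opening the dye bottle, I will inspect the finished mats for fusion and measure airflow at 100 Pa, aiming for the commercial mask range of roughly 80–180 L/(m²·s). A sealed sheet can bleach dye perfectly well.

Then I will pick the lowest loading with adequate bleaching against a UV-exposed plain mat. Around 3 wt% retained may add nothing, while around 7 wt% should be active but may give less consistent airflow. Filtration needs a separate measurement, because alcohol removes electrostatic charge and one layer may let about a third of submicron particles through.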